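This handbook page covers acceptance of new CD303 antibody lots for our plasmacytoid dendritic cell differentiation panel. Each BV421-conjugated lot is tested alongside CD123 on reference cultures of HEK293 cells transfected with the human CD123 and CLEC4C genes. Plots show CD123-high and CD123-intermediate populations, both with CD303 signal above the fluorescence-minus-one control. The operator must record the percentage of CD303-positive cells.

1. Confirm the cell type. In CD34-derived cultures, CD123-intermediate cells can stain falsely for CD303, probably through CD64, and call for human IgG plus an Fc blocker. HEK293 cells lack CD64 and the other Fc gamma receptors, so that concern does not apply.
2. Stain normally, because extra blockers have no such receptors to occupy.
3. Set the threshold on live singlets using the fluorescence-minus-one tube, which accounts for background and spillover.
4. Count CD303-positive cells from both populations, since transfection naturally produces a range of CD123 levels.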